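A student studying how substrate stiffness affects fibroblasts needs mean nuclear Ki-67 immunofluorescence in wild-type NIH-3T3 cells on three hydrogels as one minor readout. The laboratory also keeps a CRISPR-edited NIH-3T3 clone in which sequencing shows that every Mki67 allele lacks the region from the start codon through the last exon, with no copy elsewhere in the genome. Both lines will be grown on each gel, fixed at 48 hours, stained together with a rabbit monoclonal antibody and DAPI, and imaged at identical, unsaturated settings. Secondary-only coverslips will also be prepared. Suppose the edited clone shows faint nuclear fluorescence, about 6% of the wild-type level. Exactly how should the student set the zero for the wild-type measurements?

Before calling that 6% background, we should ask whether it could be real Ki-67. A frameshift clone might make a shortened protein through exon skipping or a downstream start, but here the whole coding region is gone from every allele and there is no copy elsewhere. Protein inherited from the parental cell would have been degraded and diluted long before the clone was expanded. We have no plausible source of genuine antigen left.

That leaves autofluorescence, camera offset, DAPI bleed-through and nonspecific binding by either antibody, all of which should contribute to wild-type nuclei too. The secondary-only coverslips capture most of these but miss off-target binding by the primary. The edited cells capture them all in the same compartment, with the same staining and exposure. Subtracting both controls would remove the shared background twice.

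Could the clone have a different background from wild-type cells? Clonal variation or altered chromatin organisation might shift it a little, but even a one-fifth difference in a 6% signal is only about 1% of the wild-type level. That hardly warrants more work for a minor readout. Stiffness could matter more, because it changes nuclear spreading and the gels may differ in fluorescence or antibody retention. Since we already have both lines on every gel, each condition gets its own blank. Some wild-type nuclei with little Ki-67 may fall below that blank through noise, and clipping them would bias the mean upwards.

We should set zero as the edited clone's mean nuclear intensity on the matching hydrogel in the same staining run, using identical DAPI-based segmentation. Subtract that value once from the wild-type measurements, keeping any negative values when averaging, with no additional secondary-only subtraction. We can be confident that this is a sound zero for the comparison.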